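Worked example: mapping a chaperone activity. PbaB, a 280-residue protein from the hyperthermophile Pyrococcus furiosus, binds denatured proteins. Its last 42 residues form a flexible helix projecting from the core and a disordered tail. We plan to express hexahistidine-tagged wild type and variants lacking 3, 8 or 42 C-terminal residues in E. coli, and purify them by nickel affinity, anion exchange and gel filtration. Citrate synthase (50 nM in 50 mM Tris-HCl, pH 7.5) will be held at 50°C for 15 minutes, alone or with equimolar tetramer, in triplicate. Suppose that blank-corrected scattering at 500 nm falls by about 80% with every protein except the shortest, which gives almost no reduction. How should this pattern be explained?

Citrate synthase unfolds and aggregates at 50°C, so reduced scattering means that fewer large aggregates form. The variants lacking 3 or 8 residues protect as well as wild type, making residues 273–280 dispensable. Protection disappears when the deletion extends back to residue 239, which points to the 34 residues from 239 to 272.

Could the longest deletion simply have misfolded the protein? That would require the removed segment to support the core, yet it is flexible and projects away from it. The core also comes from an organism that grows near 100°C, so it should have ample stability at 50°C. Moreover, each variant is purified by gel filtration and added as a tetramer, and gross misfolding or failed assembly would have been evident at that step. Misfolding is therefore an unlikely explanation.

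An exposed, mobile helix is well suited to catching the hydrophobic surfaces of unfolding proteins, and a tetramer presents four of them. Strong protection at only one tetramer per citrate synthase fits such direct binding, which keeps the unfolded molecules from sticking to each other.

The pattern shows that PbaB's anti-aggregation activity requires residues 239–272, the region containing the projecting C-terminal helix, which most likely forms the binding site for denatured protein. The last eight residues of the disordered tail are not needed.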